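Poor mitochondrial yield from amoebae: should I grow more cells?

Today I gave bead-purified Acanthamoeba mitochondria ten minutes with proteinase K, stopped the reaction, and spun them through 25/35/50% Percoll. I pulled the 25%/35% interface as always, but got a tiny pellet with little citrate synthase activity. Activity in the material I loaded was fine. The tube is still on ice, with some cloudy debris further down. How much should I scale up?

Assay that cloudy material before growing anything. If it lies at 35%/50%, it is probably your main mitochondrial band. Brief proteolysis can make these organelles band denser while leaving them intact, apparently by cutting loose light membranes from other compartments. More cells would just send more mitochondria into the layer you discard.

Pierce the tube wall at that interface and take about 2 mL. Mix with 12 mL of isotonic buffer, spin for 10 minutes at 15,000 g, and resuspend gently. Compare total citrate synthase activity and contaminant markers with those of your first pellet.

Sinking does not tell you whether the organelles are broken or clean. Check that an intermembrane-space protein remains protected from protease, or examine the membranes by electron microscopy.

Next time, run an undigested portion alongside, expecting it at 25%/35%, and keep both interfaces until they are assayed. The evidence covers only one strain and the mechanism is inferred, so that control is how you confirm the shift in your cells.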